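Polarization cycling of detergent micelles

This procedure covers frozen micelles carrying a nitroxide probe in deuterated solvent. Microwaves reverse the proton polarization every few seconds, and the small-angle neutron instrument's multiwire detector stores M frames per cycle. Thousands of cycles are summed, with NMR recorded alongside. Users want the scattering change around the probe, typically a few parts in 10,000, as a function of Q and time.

The essential measurement is a cycled blank. The detector can have a frame-locked modulation that survives both summing and mean subtraction.

1. Examine the image and minimize beam passing the stop. Modulation in these bright pixels spreads along their wires and can overwhelm the low-Q signal.

2. Count matched solvent to comparable statistics with identical microwave cycling, trigger, frames, geometry and beamstop, so that it reproduces the artefact. Dilute micelles can substitute, but will remove some signal.

3. Do not scale frames by a beam spot without checking its variation. For 3 mm of 94% deuterated material, expect ΔT/T ≈ 0.1ΔP, with ΔP the bulk polarization change from NMR. Much larger swings suggest the detector.

4. On a common scale, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ separately for micelles and solvent. Here k is the frame and the brackets denote the cycle mean. This removes static scattering.

5. Reduce noise with C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). Retain both, because the artefact has its own phase. Add harmonics only if residuals demand them.

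6. Map atan2(S,C) in bright pixels. Regular row-to-row steps point to the detector. Also compare radial averages from rows through the spots with strips avoiding them, which should agree for isotropic micelles.

7. Subtract the solvent's C and S from the micelles' at each Q. This is the main correction, and it assumes unchanged detector behaviour. Omit it only if the solvent's modulation is demonstrably negligible.

8. Separately, fit the uncorrected micelle Z with the signal model plus a smooth background in Q and time, since a flat offset cannot follow the artefact. Include polarization-dependent incoherent scattering and constrain bulk polarization by NMR. Quote disagreement between the routes as systematic uncertainty.

Experience of this effect comes from one detector, so establish its size on ours. Pixelwise correction against water is untested.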